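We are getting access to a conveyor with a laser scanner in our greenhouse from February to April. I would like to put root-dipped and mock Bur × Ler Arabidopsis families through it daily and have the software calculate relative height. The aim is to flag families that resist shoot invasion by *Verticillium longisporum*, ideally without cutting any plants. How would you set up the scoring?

Add an agar assay of shoot tips and base the resistance flag on that. The scanner will measure stunting precisely, but in this cross at that time of year, the more colonised families tend to lose less height. The correlation of relative height with colonisation is only around +0.3 to +0.5, too weak for selection in either direction. It probably comes about because slow families are both less colonised and more stunted, and better optics cannot remove it.

Allow about 30 inoculated and 15 mock plants per family. Scan until the first siliques mature, then cut and plate the tips and calculate the percentage with outgrowth. Log days to maturity for the mocks.

Store colonisation, relative height and development time separately. Bootstrap the partial correlation between the first two, controlling for the third. If adjustment removes the association, compare families of similar maturity, saving the unadjusted scores too. Otherwise, look into linkage or another common cause.

Unless your own run shows stunting growing strongly with colonisation, let the scanner report growth and the plates decide resistance.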